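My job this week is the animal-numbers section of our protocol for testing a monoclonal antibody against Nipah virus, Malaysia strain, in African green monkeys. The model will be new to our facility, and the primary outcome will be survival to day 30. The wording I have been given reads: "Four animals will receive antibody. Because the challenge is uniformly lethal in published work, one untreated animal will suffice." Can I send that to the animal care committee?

The phrase "in published work" is the weak spot, because it means none of the evidence for lethality comes from our facility. Such a claim can rest on a single comparable monkey, and some untreated African green monkeys do survive this strain despite confirmed infection.

I want to spare animals, but five used for an unreadable answer would be five wasted. If untreated survival were one half, a worthless antibody would give a dead control and at least two treated survivors about a third of the time.

For the justification, I'll list plausible untreated survival rates, state the benefit we want to detect, and calculate power for each case. Six per group, proposed as a minimum though never validated, is only where I'll begin. With half the controls living, groups that small usually can't demonstrate even complete protection.

My replacement wording will be: "Untreated animals may survive this challenge. The concurrent control group is therefore sized by power calculation to allow for survivors, and efficacy will be assessed by comparing the groups."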